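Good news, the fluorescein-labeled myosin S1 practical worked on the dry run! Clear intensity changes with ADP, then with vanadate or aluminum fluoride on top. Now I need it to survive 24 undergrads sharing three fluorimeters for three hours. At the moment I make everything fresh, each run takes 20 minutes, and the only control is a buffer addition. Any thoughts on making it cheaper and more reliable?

Instrument time is your main constraint, so I'd shorten the runs first. Twelve pairs doing two 20 minute runs would occupy each fluorimeter for 160 minutes, leaving almost nothing for mistakes. Give each pair one analog, then pool the class data. Have them read the baseline, add ADP, read again, add the analog and incubate at the bench before a final reading. Take the incubation time from your dry run's plateau, and check that removing and replacing a cuvette changes the signal much less than the ligands do. If it doesn't, keep one continuous run per pair, which takes only 80 minutes per instrument.

Stop making everything fresh. Label one batch of S1, snap-freeze single-use aliquots with about 10% sucrose and store them at -80 °C, allowing 30% extra. Test a thawed aliquot after three hours on ice in the dark. Freeze the ADP in aliquots too. Prepare vanadate ahead at pH 10, boiling until colorless to remove decavanadate. Keep NaF and AlCl3 as separate stocks, with the fluoride in plastic and away from acid, and hand out only small volumes because fluoride and vanadate are toxic.

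To save money, use disposable cuvettes with four clear sides, which work well for fluorescein, and try two- and fourfold less S1. Fix the instrument settings beforehand, around 490 nm excitation and 520 nm emission, and close the shutter between readings. Make additions 10 to 20 µL so that beginners can pipette them, and have students report dilution-corrected percentage changes so that the instruments are comparable.

Keep the buffer control, and add one run per instrument with the analog before ADP to test nucleotide dependence. Also try the additions on free fluorescein yourself, since it is pH sensitive and both alkaline vanadate and acidic AlCl3 can mimic a response. If the pH shifts, strengthen the buffer.

In that check, add AlCl3 and NaF together, and try them on denatured labeled S1 too. Aluminum fluoride can quench a fluorescein label, apparently regardless of conformation, and a buffer addition won't reveal that. Your S1 may be unaffected, but if either sample dims beyond dilution at steady pH, use just vanadate for the class. Don't subtract the quenching, since free and bound dye may respond differently.

Trapping is effectively irreversible during a class, so every run needs fresh protein and a clean cuvette. Keep your dry run traces handy for anyone whose sample fails.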